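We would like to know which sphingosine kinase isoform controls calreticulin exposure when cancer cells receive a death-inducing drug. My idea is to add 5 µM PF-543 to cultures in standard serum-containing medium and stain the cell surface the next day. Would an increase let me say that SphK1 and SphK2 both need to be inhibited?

Test 100 nM PF-543 in normal and delipidated serum before naming either isoform. That concentration selects SphK1, whereas 5 µM inhibits both. In delipidated serum, it boosts the calreticulin that ABT-263 and AZD-5991 induce on DLD-1 cells by roughly 40%, likely via SphK1 only. Your system could share that response, though neither this nor a need for delipidation is established.

Use a matched, submaximal stimulus, and divide the signal with inhibitor by the stimulus-only signal in each serum. Then knock down each isoform, and assign the one whose loss mimics the drug and largely removes its further effect.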